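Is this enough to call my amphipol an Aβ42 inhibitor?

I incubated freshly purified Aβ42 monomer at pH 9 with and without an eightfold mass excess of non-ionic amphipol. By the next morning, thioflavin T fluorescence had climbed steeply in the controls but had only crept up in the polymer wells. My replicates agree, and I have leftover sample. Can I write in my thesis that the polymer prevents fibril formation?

Look at the leftovers by electron microscopy first. Aβ42 that meets this polymer as monomer can form abundant fibrils with barely any thioflavin T response, possibly because a polymer coat excludes the dye. Oligomers formed in detergent and then trapped in the same polymer stay free of fibrils, yet their trace looks much the same. You started from monomer, so take that creep seriously. Every replicate would share the error.

Take both samples at the same time point, dilute to about 15 μM, and adsorb for one minute on glow-discharged carbon grids. Stain with 0.75% uranyl formate, and prepare a polymer-only grid too. Compare fibril abundance over several fields, watching for particles along the fibrils.

Plentiful fibrils mean the dye is under-reporting. Their absence supports suppression, although identifying the soluble species takes size exclusion chromatography plus NMR or limited proteolysis.

The evidence for hidden fibrils is qualitative and the coating is unproven, so let your own grids decide. For now, write only that fluorescence was reduced.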